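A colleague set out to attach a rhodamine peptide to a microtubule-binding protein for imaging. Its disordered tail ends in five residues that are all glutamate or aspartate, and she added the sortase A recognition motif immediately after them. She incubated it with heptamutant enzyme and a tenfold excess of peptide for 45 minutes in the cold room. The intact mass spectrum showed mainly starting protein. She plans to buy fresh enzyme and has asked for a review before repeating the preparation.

The junction deserves attention before the enzyme does. She relied on the tail's flexibility, but acidic residues packed against the motif can make ligation slow and incomplete even at an accessible site. Fresh enzyme would not remove that obstacle. I recommend the following.

1. Redesign the junction. All five preceding residues are acidic, so insert one glycine between them and the motif, and keep the customary glycine after it. If the protein degrades quickly, accept a ten-residue glycine-serine spacer instead.

2. Allow enough warmth and time. With abundant partner at room temperature, expect the single-glycine version to approach completion in around four hours and the longer version in around half an hour. A short spell in the cold room would probably leave much of the single-glycine version unreacted too.

3. Set up a small reference reaction containing 50 µM protein, 10 µM heptamutant sortase and 10 mM triglycine at pH 6.8 with 50 mM NaCl. Beside it, run the rhodamine peptide at its intended concentration. Her tenfold excess is far below the reference's 200-fold excess and may react more slowly or less fully. Keep both at room temperature and sample every 30 minutes for four hours.

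4. Deconvolute the spectra and calculate conversion as P / (P + S + H), where the letters are the areas of product, substrate and hydrolyzed protein. Count adducts, such as acetonitrile at +41 Da, with the species they came from. Stop the full preparation at the time when pilot product ceases to rise.

5. Compare microtubule binding by the labeled and native proteins, since even a small insertion is not guaranteed to preserve function.

The support for this advice is limited, and charge itself has not been proved responsible. Including her original construct in the same pilot will show how much the spacer helps, separately from the warmer, longer incubation.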